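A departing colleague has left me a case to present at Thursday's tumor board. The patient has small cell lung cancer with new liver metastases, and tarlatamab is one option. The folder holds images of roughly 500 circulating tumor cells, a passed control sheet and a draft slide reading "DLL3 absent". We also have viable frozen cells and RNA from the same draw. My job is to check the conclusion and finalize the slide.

What would justify "absent"? At the least, we would have to have looked at the extracellular part of DLL3, where tarlatamab attaches. The reagent log lists only a cytoplasmic tail antibody. If this tumor splices its tail differently, all 500 cells could be dark and still carry the drug's site. The control sheet would look just as good, since it describes a cell line's protein.

So the slide changes to: "Cytoplasmic epitope not detected. Extracellular domain not assessed. Expression may be low, but a variant that binds tarlatamab is not excluded."

Then I need two tests. The frozen cells get a validated extracellular stain, with permeabilization omitted. The RNA gets reverse transcription, amplification across the tail-encoding region and sequencing, next to a control known to stain. I will lean toward a false negative if the surface stains and the splicing is altered, and toward low expression if neither domain stains and transcript is scarce.

On Thursday I should explain that the splicing account is unproven and low scores usually bode poorly, but this stain cannot by itself rule out treatment.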